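A heavy pellet looks like a good alginate harvest, but that first impression can be badly wrong. Adding calcium to a mild seaweed extract brings down other substances along with this gelling polymer, and the balance weighs them all. An unselective total sets only a ceiling on any one ingredient.

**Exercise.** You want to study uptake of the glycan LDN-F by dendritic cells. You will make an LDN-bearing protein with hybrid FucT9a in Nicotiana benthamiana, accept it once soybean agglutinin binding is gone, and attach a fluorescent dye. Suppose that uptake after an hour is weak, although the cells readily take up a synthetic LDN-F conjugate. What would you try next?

**Solution.** Accepting the batch on lectin loss amounts to weighing the pellet. LDN-F, in which fucose masks GalNAc, is the alginate. Antennae missing GalNAc are the other solids, since they also fail to bind. The cells may be receiving much less LDN-F than you think, and you might wrongly blame the carrier.

With FucT9a, LDN-F is limited and fucosylated terminal GlcNAc is substantial. Adding more protein also adds more of this side product, which could itself bind fucose-recognising receptors. Remake the protein with schistosome FucTD or FucTE, which suppress lectin binding but produce chiefly LDN-F. Before repeating uptake, release both batches' glycans with PNGase A and compare mass spectra before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase digestion. Distinguish surviving LDN-F from the side product by its extra 203 Da.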